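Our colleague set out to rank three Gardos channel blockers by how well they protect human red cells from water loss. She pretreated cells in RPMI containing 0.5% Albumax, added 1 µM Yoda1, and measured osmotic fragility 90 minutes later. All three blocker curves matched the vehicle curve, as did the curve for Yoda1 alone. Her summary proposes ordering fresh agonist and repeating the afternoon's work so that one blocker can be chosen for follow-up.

**Review.** Fresh agonist would probably give the same result, because at 90 minutes there is no measurable dehydration to block. In this medium, expect Yoda1 to track vehicle for some 3 hours and to separate at around 6. The familiar 30-minute response occurs in saline with 2 mM calcium, nearly five times RPMI's level.

First test the existing stock at 1 µM for half an hour in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. If it works, rerun the culture experiment at 37 °C with about four donors, sampling at 0.5, 3, 6 and 24 hours. Include vehicle and blocker-only tubes throughout. This also checks the onset, which is not firmly established.

Calculate ΔC50, the change in half-lysis tonicity relative to the matching control without Yoda1. Only where Yoda1 alone gives a clearly negative value, backed by reduced pellet water, should she rank the compounds by protection = 1 − ΔC50(with blocker)/ΔC50(without blocker).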